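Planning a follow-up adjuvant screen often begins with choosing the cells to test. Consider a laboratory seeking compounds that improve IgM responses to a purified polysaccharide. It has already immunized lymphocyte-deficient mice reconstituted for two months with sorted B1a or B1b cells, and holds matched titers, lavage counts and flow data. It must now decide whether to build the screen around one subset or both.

Such titers are produced by whatever cells have survived and expanded since injection. A B1a graft may yield both subsets, through loss of CD5 or growth of rare contaminants, while a B1b graft generally changes less. Similar titers, even per recovered B cell, could therefore send half the screening effort toward cells that contribute little.

Base the decision on each recipient's final composition. Define B1 cells without reference to CD5, separate the CD5-positive and CD5-negative populations, and calculate subset number = live lavage cells × subset fraction of live cells. Graph specific IgM against the two numbers separately. Examine Spearman correlations within transfer groups, since pooling can create a trend.

If IgM rises with B1b number in both groups, CD5-negative cells are the better provisional target. If total B1 number explains it equally well, or the two counts are tightly correlated, retain both subsets. Count splenic antibody-secreting cells where possible, because responders migrate and may lose CD5 upon activation.

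This behavior has limited support, with conflicting findings among laboratories. Verify it in your own recipients before committing to a screen.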